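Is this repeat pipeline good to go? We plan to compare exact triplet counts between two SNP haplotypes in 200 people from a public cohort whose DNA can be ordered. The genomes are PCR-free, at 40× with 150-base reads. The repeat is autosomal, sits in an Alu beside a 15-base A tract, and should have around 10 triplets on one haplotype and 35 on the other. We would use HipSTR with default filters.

Most people will ask about stutter from library amplification, but your libraries are PCR-free. Look instead at whether your two groups are equally easy to observe. If a randomly cut fragment is informative only when it contains the entire target, plus a margin at each end, the sample is tilted towards small targets.

Expected spanning reads per allele are roughly (C/2) × (R − L − 2F)/R, for depth C, read length R, repeat length L including the A tract, and required flank F. With 10-base flanks, your short allele gets about eleven reads and your long one about one, before any are lost to ambiguous Alu mapping.

That scarcity is a likely reason why, in this sort of repeat, standard callers can differ from long-read amplicons for most carriers of longer normal alleles. The evidence is limited to one locus, but HipSTR often returns the short allele alone. Your haplotypes would look more alike than they are.

Use the genomes to assign SNP haplotypes and pick informative people, then order DNA for everyone in the comparison. Run long-range PCR from unique sequence, note the product sizes, and obtain around 3,000 repeat-spanning nanopore reads each. Genotype with TRGT, and inspect the reads whenever a long-haplotype carrier shows two short alleles. Even deep nanopore counts can be offset, so stick to one basecalling model and verify a subset by fragment analysis before reporting exact numbers.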